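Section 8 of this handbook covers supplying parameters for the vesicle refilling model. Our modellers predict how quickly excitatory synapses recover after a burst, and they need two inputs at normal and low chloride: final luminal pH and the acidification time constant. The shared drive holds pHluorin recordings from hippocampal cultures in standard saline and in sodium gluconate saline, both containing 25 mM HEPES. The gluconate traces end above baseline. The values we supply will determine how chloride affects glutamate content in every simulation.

Release a low-chloride endpoint only after testing it with less buffer and a second substitute. Once chloride is replaced, trapped buffer can set the final pH, so even our HEPES-matched recordings could build a property of the saline into the model.

1. Record chloride, gluconate and methanesulfonate at 5 and 25 mM HEPES. This matters most, because either low HEPES or methanesulfonate can abolish the plateau.
2. Change baths just before acquisition to limit cytosolic drift. Exclude boutons labelled by luminal VGAT antibody, because inhibitory vesicles may differ.
3. Normalise the baseline-subtracted signal to the end of stimulation, since amplitudes fall, and fit an exponential with a free plateau.
4. Take rates from the fluorescence protected from a rapid post-stimulus quench (MES saline, pH 5.25, about 5 Hz), because ordinary decays include endocytosis. Check background and exchange with an unstimulated quench.
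5. If only slowing survives, give the modellers a chloride-dependent rate and label the plateau buffer-dependent. If the plateau always survives, check retrieval and free calcium before encoding a chloride requirement.

Supporting evidence is sparse, so supply our measured values.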